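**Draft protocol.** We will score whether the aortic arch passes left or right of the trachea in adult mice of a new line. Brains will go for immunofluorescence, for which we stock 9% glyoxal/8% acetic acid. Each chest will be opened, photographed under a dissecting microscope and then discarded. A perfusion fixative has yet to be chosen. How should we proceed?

**Comments.** Perfusion would expose the heart to a recipe developed for another organ, and ingredients that suit one tissue can harm the next. This mixture shrinks cardiac muscle and ruins junction and sarcomere staining, for reasons unknown. For heart immunofluorescence, you would start with plain 3% glyoxal in PBS, omitting acid and ethanol.

Those changes may well occur here, but your only thoracic readout is left versus right. Neither lost staining nor shrunken fibres can carry an artery across the trachea, so the usual brain fixative will serve.

1. Perfuse with PBS, followed by your stock acidified glyoxal.
2. Remove the brain and process it as usual.
3. Expose the arch and trachea in place.
4. Photograph them with an orientation marker and record the side.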